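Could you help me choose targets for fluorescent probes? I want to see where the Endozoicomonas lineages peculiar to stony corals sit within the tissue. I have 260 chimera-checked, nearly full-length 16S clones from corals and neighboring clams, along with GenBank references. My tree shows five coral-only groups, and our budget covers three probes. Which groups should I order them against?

Hold the order until you know which groups are lineages. One Endozoicomonas genome can hold divergent 16S paralogs, so probes against two of your groups might target the same bacterium.

1. Add individual gene copies from complete genomes to your alignment. Define copy types by blocks that differ within a strain and recur in other strains.
2. Type both your clones and the GenBank entries, leaving out doubtful cases.
3. Retain the type best represented among references. Allow for losing around a third, and tally this by host, since a group can look coral-only when its type went unsampled in clams. Treat another plentiful type separately.
4. Realign with outgroups such as Hahella. Run likelihood and parsimony analyses with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence.
5. Shortlist only coral clades present in all three trees. Something like two-thirds of splits may differ between methods, so your candidates could change considerably.

Spend the budget on survivors found in several colonies and sites. Describe their specificity at the level of broad host groups, because separating symbionts of closely related corals may take genomes.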